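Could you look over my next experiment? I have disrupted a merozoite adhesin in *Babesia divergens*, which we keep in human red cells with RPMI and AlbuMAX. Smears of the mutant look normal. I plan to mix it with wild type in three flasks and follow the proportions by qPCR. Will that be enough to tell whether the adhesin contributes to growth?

Add parallel flasks with 10% compatible human serum in place of AlbuMAX. In malaria parasites, AlbuMAX can almost conceal an invasion defect that is severe in serum. Whether your *Babesia* mutant behaves similarly is uncertain, so test it directly.

Give each line two replication cycles alone in each medium, then combine them equally, using the same red cells throughout. Follow the mutant fraction p for seven or eight cycles. The cost is minus the slope of ln[p/(1−p)] against cycle. Report both costs, and test whether the slopes differ.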